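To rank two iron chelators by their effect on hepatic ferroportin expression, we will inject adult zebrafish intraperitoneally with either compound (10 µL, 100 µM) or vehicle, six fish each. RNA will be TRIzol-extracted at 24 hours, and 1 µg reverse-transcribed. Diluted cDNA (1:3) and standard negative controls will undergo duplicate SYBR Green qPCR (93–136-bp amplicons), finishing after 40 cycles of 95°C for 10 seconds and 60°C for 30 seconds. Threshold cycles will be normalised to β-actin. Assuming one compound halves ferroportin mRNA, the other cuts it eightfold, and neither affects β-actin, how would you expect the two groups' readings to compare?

The comparison depends on errors being shared between treated and vehicle fish. Injection stress is common to all groups, and differences in RNA input or reverse transcription largely cancel against β-actin, which you take to be unchanged.

One error that would not cancel is fluorescence from primer dimers or other nonspecific products. SYBR Green reports any double-stranded DNA, and your run ends without a stated melt curve. A fixed background would matter most in the eightfold group and compress the difference. To matter, though, it would have to rival the real product at threshold. Ferroportin is well expressed in liver, and with 1 µg of RNA and only a 1:3 dilution, I would roughly expect threshold cycles in the low to mid twenties, still below about 30 after suppression. Dimers from reasonable primers usually emerge in the mid thirties, if at all, and a seven-cycle gap corresponds to about 1% of the signal. Your negative controls would expose substantial dimer formation, and appending a melt curve is an easy check for off-target products, but nothing here suggests either would dominate.

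Amplification efficiency also does not fully cancel, because ferroportin shifts while β-actin stays put. However, amplicons of 93–136 bp suit this cycling well, and even at 90% efficiency the shifts would be about 1.1 and 3.2 cycles, leaving the ranking intact.

Expect β-actin threshold cycles to be similar throughout, with ferroportin crossing about one cycle later than vehicle for the compound that halves it and about three cycles later for the other. That gives ΔΔCt values of about +1 and +3, or relative expression of 0.5 and 0.125. The treated groups should sit about two cycles apart, a fourfold difference, with the stronger suppressor giving the later reading.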